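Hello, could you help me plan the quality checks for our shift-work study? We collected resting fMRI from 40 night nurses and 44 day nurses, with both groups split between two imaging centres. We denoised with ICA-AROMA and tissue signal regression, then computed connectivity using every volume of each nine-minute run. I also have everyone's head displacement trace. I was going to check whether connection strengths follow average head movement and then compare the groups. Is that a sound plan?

Yes, it is. The detail I looked for was whether any volumes were deleted. When people scrub their scans, an average over the remaining frames misses the worst movements, and connectivity can depend on how much each person lost. They need additional tests of scrubbed count and proportion retained. You used every volume, so there is no loss to test and your average covers the whole run. I would proceed as follows.

1. Calculate each nurse's mean framewise displacement from the complete trace.

2. Choose a fixed set of connections, such as all pairs among 1,000 random grey matter voxels, using the same locations for everyone.

3. Correlate each connection's strength with mean displacement across nurses. Do this separately at each centre, because differences between centres can confound a pooled result.

4. Shuffle the displacement values among nurses within each centre and recalculate the correlations, repeating this to build a null distribution.

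5. Scale the observed and null histograms to sum to one, using identical bins, and add up the smaller value in each bin. Aim for this overlap to exceed 95%.

6. If a centre falls short, reconsider the denoising and examine individual scans. A nurse's connectivity values should peak near zero with a slightly positive mean. Exclude corrupted images, normalisation failures you cannot repair, and anyone whose motion exceeds the upper quartile by more than three interquartile ranges. Then recalculate the overlap. If passing would take many exclusions, improve the denoising instead.

7. Fix these decisions before looking at shift effects, and report the overlaps before and after any exclusions.

The 95% target is a convention. Reaching it indicates little widespread linear association with motion, although individual connections may still be affected. Once both centres pass, go ahead and compare your night and day nurses as planned.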